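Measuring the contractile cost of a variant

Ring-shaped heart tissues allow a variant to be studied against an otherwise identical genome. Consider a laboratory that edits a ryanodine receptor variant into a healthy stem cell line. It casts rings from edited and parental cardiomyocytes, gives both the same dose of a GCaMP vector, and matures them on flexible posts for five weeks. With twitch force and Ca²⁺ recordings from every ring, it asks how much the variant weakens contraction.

Answering this requires rings without the sensor. GCaMP binds Ca²⁺ throughout culture, which can relieve disease in mutant tissue while weakening healthy tissue. Equal expression therefore need not cancel, and a large deficit can look small.

Grow untransduced, empty-vector and sensor rings of both genotypes. In each arm, calculate R = mean mutant force / mean control force, and report 1 − R from untransduced rings. If R(sensor) / R(empty vector) is convincingly above one, the sensor is masking disease. Evidence across mutations is thin, so this check may reveal no bias or the reverse.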